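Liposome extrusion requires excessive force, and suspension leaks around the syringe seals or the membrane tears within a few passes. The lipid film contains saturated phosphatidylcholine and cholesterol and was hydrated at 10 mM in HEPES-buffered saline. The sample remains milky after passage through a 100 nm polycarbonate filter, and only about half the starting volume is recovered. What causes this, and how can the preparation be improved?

You are most likely extruding below the lipid's phase transition, about 41°C for DPPC or 55°C for DSPC. The stiff bilayers clog the filter, and the pressure causes leaks and tears. Milkiness suggests that large vesicles are bypassing the membrane, since a good preparation is opalescent.

Hydrate for 30 to 60 minutes and extrude at 55°C for DPPC or 65°C for DSPC. Let the assembled extruder and loaded syringes equilibrate for ten minutes, because the sample cools quickly in the barrels. Beforehand, break up multilamellar vesicles with five freeze-thaw cycles between liquid nitrogen and the hot bath. Pass the suspension through 400 or 200 nm pores, then slowly through 100 nm pores 21 times, collecting from the opposite syringe.

If resistance persists when hot, dilute to 2 to 5 mM and check the cholesterol content. Near or above 50 mol%, or in a poorly mixed film, it can form crystals that block pores, so remake the film at 30 to 40 mol% and dry it thoroughly under vacuum.

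Run buffer through first, which also reduces dead-volume losses. If that leaks, check the assembly and replace worn seals or syringes. Aim for a DLS diameter of roughly 110 to 140 nm with polydispersity near 0.1. Failing that, use a heated gas-pressure extruder, or switch to POPC if saturation isn't essential.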